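How can a careful counting rule give too small a total?

Mobile DNA elements called SVAs sometimes take adjacent sequence with them when copied. Counting only passenger segments that exceed a minimum length and match a single genomic location misses real events, since some are very short and others also occur in sibling copies.

In cell-clone tracking, sequencing reads may have to match a reference genome closely. All the reads from one abundant clone can fail together, possibly through a local sequence difference, making the other clones look larger. In each case, the rule's mistakes fall on one class.

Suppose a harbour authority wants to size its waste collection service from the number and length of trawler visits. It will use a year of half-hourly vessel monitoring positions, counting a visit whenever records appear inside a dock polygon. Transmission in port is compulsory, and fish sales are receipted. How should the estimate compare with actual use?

| Part | Mobile DNA | Clones | Harbour |
|---|---|---|---|
| Requirement | Long, unique segment | Close match | Dockside record |
| Lost class | Short or shared segments | One clone's reads | Silent visits |
| Distortion | Too few events | Other clones inflated | Too few calls |

Expect an undercount, with some detected visits shortened too. Compulsory transmission can still leave about one trip in eight without a port record at one end, although that isn't a correction factor for this harbour. The match is imperfect because silent visits leave no rejected data to restore, and flagging gaps won't count them.

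Instead, infer a visit when a boat vanishes approaching, reappears leaving, and has more time than the journey needs at transit speed. Tune the distance and time thresholds locally, and corroborate with sales receipts. Calculate arrival and departure by adding or subtracting the travel time between the dock and the bracketing positions.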